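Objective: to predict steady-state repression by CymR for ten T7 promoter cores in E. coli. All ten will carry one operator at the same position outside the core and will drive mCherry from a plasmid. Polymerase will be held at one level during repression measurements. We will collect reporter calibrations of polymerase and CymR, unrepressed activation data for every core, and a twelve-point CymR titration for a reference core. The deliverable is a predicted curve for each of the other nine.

Output G will be modelled as

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx,

where R is CymR level and drive x is polymerase level divided by the core's activation constant. The last term is needed because T7 promoters retain an operator-dependent, drive-dependent output at saturating repressor. Without it, we would overstate repression.

Activation data will fix amplitude α, background β, exponent m and the activation constants. The titration will fix K_R, n and δ for this operator arrangement. We will read every construct without polymerase and confirm that CymR rises throughout the plateau.

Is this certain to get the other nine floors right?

No. The term does make parameters transfer between cores in this kind of system, usually within 1.5-fold, but that error is averaged over whole curves. An individual floor may be further off.

We will therefore also measure the core most unlike the reference and compare its floor with the prediction on a log scale. Should the reference fall to its no-polymerase control, δ will be omitted for that drive alone. Otherwise, a matching floor means we reuse δ, and a mismatch means we measure all nine.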